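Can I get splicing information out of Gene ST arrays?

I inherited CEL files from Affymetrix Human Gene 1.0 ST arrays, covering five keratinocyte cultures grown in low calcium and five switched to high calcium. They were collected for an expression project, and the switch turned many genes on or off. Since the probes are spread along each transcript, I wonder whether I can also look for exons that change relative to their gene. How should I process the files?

You can screen for them, although few probes cover each exon, so expect noisy estimates.

Summarize with RMA twice, once by probeset and once by transcript cluster. In `apt-probeset-summarize`, use `-a rma` for both runs and supply your array's meta-probeset file with `-m` for the gene run. Leave the log2 output untransformed. Keep uniquely hybridizing probesets detected in either condition, within genes expressed in both. Then take probeset minus gene for each culture and compare the conditions. The difference in means is your splicing index.

Resist combining PLIER probeset values with IterPLIER gene values. IterPLIER tends to stretch expression changes relative to PLIER, so you subtract too much. Genes that calcium switches on would show false skipping, and genes it switches off would show false inclusion.

This behavior is known from Exon arrays. The arithmetic carries over, but its size on your chip is uncertain, so plot the index against gene log2 fold change. You want a flat cloud, and a downward slope is a warning. Verify any promising exon by RT-PCR.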